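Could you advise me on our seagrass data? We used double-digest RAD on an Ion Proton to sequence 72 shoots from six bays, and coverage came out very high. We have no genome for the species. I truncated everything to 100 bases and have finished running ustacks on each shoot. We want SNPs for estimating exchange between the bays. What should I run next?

At high coverage, the standard cstacks merge may lose many shared loci unannounced. Instead, put every shoot's consensuses, labelled by shoot, into one FASTQ with dummy high qualities. Rerun ustacks with `-m 1 -M 2 -N 4`, since single records now count as loci. Keep clusters found in at least 36 shoots.

Before mapping, use blastn to reduce tags matching at 98% or more to one representative, or separated alleles will mask SNPs.

Evidence beyond plant GBS is lacking, so compare against cstacks yourself and screen your tags for repeats.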